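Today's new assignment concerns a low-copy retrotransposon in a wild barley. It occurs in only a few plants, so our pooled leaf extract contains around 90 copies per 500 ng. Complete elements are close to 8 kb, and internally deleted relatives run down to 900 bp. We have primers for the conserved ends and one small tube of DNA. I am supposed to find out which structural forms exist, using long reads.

I should amplify all sizes together in four purified rounds of ten cycles. Compounding guessed efficiencies would predict that deleted elements swamp everything, but that badly overstates the risk when the reaction is repeatedly cleaned and restarted. Size fractionation could waste my sample for nothing.

Each of six 500 ng aliquots gets six LongAmp Taq cycles with outer primers, a 1.0× bead cleanup, two nested cycles adding unique molecular identifiers (UMIs) and universal tails, and a 0.9× cleanup. All of that product enters the universal-primer rounds, with ten-minute extensions at 65°C. **Between rounds I purify with 1.0× beads, elute in 30 µl, and carry 10 µl into new mix.** I expect enough DNA for a library, with bands up to 8 kb.

I will build consensuses by UMI pair, drop chimeras, and merge sequences of similar length above 99.5% identity, accepting that nearly identical elements will collapse together.

Support for this schedule comes from proviruses in human DNA, so barley needs a pilot checked against limiting-dilution lengths. Only a real loss of long elements would justify fractionating.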